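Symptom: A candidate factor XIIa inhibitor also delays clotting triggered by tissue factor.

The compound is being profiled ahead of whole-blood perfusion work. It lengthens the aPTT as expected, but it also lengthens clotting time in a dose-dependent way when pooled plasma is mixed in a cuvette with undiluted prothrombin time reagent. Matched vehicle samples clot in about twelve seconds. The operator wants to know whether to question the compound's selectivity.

Cause: These clotting times arise from excess tissue factor driving coagulation without needing FXIIa. Inhibition despite tissue factor can be on-target in brief arterial-shear blood perfusions over modest immobilised amounts, although findings are mixed and need checking in each chamber. This test uses full-strength reagent in static plasma, so the ordinary interpretation stands: suspect off-target activity or assay interference.

Action: Confirm that corn trypsin inhibitor leaves the clotting time unchanged. Then screen the compound against thrombin, factor Xa and factor VIIa at the concentrations that delayed clotting.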